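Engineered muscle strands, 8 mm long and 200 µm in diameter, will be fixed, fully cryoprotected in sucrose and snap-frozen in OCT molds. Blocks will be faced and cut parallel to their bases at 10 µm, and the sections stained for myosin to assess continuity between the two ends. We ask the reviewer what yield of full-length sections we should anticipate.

Ice damage is the familiar objection in muscle, but your cryoprotection and rapid freezing address it.

My concern is using an outer surface as the reference for something forty times longer than it is thick. Slight angular disagreement between them adds up along the object and consumes the depth available for complete slices.

A level strand offers 20 sections. One lying 1° off the base offers six, and at about 1.4° none remain. Continuous muscle could then be scored as interrupted. Whether your strands settle level is unknown.

I would drop that assumption and re-embed each on an OCT bed already sectioned flat on the chuck. Lock the head, mark the chuck's rotation, and lay the cold, cleaned strand down so that it touches throughout. Cover with chilled OCT, freeze immediately and reseat at the mark. Experience comes from fixed nematodes, so include a pilot to check that both ends appear nearly together and that morphology holds before promising a yield.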